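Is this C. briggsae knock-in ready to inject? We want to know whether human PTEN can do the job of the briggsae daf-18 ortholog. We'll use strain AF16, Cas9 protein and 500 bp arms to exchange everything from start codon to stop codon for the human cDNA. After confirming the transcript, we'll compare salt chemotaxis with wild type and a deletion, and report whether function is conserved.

Best answer: Think about what a negative would mean. A swap like this tests two things together: whether the foreign protein can do the work, and whether the host's control sequences deliver enough of it. Either failure gives the same phenotype, and finding a transcript doesn't distinguish them.

Your exchange leaves PTEN dependent on the briggsae promoter and 3′ UTR, so the risk is a false report that function isn't conserved. In C. elegans, the equivalent allele is transcribed but acts like a deletion, although PTEN can partly replace daf-18 at single copy. A protein shortage is suspected but hasn't been shown. That evidence covers one gene in one species, so for briggsae it is only grounds for suspicion.

I'd redraw the donor first, starting from the arrangement that works in elegans. That is the native promoter, GFP::T2A, in-frame PTEN with its stop codon, the unc-54 3′ UTR, and a loxP-flanked selection cassette left in place. Don't borrow only the UTR, because it isn't known to be sufficient.

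Make your null with the same guide and arms, confirm that it differs from AF16 in your assay, and test all three strains on the same day. If the knock-in fails, overexpress the cDNA from an extrachromosomal array in the relevant tissue before writing anything about conservation. Rescue by the array would suggest that the knock-in's expression design needs revising.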